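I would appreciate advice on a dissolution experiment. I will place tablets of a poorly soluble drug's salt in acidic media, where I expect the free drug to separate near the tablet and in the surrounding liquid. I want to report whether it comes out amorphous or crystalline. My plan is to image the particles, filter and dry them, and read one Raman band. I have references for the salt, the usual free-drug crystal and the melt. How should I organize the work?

Your particles will form when the dissolving salt supersaturates the liquid with free drug, which can separate as droplets or crystals and can change afterwards. Your band will reflect whichever molecular environment exists when you measure it. Moving away from the usual crystal's position therefore counts only against that form. In dried (S)-ibuprofen precipitate, a different crystal form puts the band exactly where the melt does.

Images have their own weakness. Round particles near a dissolving ibuprofen sodium tablet can contain crystals within about 20 minutes, probably through growth inside droplets. Build the work around an independent test of order on wet material.

1. Make sure that all three references cover the full spectral range, including the C–H stretches at 2850–3100 cm⁻¹.

2. Sample as soon as the liquid clouds, again after roughly 20 minutes, and at the end. Draw separately from the bulk liquid, any opaque zone around the tablet, and any sediment.

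3. Record complete spectra of the wet particles promptly. Overlay them on the references and look for features that the melt lacks or that are narrower than in the melt.

4. View the very same particles between crossed polarizers while turning the stage. Second harmonic imaging is another option if you vary the laser polarization, but it sees only noncentrosymmetric crystals and so misses many racemates.

5. Where a melt-like marker accompanies birefringence or additional or sharper peaks, stop using it and confirm with powder diffraction.

6. Analyze the dried solid as a separate sample, as filtering and drying may change its form.

7. Repeat the checks in each medium.

Report the result by medium, location and time. Use "amorphous" where the complete spectrum agrees with the melt and a suitable test shows no order, and give no assignment to samples supported only by one band and a picture.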